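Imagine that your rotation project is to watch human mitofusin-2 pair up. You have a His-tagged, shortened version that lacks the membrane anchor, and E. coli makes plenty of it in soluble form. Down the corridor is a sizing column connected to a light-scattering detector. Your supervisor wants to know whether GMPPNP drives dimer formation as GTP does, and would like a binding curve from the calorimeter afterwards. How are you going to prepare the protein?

Think about where this protein has been. It folded in a cytoplasm full of GTP. It releases GDP roughly ten times more slowly than its relative MFN1, and its dimers survive hydrolysis. Purify it in the familiar 400 mM salt and 5 mM magnesium, and you collect mostly dimers with bacterial nucleotide inside. The event you hoped to watch has already happened.

Here is the part to write down: keep the salt high and withhold magnesium until the final column. Magnesium tends to hold nucleotide in place, and salt probably weakens contacts between the subunits. Do both, because we don't know how much each contributes.

You work at four degrees and pH 7.5, with 2.5 mM β-mercaptoethanol in the early buffers. Break the cells in 50 mM HEPES, one molar NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. Bind to Ni-NTA, wash with 20 mM HEPES, one molar NaCl and 30 mM imidazole, and raise the imidazole to 300 mM to elute. Dialyze overnight into 20 mM HEPES and 800 mM NaCl. If your tag is cleavable, include protease, remove it next morning, reload the nickel resin in dialysis buffer, and recover your protein with wash buffer. Now gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

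This recipe rests on one human construct and its mutants, so check yours. Light scattering should say about 50 kilodaltons. Does that prove it's empty? No, because monomers can carry GDP. Denature a sample and look for nucleotide by ion-pair reversed-phase HPLC at 254 nanometres.

Finally, mix 50 µM protein with 500 µM ligand and wait two hours at room temperature. Expect dimers with GTP and monomers with GMPPNP. For the binding curve, use DTT-free buffer and inject 1–2 mM nucleotide into 80 µM protein.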